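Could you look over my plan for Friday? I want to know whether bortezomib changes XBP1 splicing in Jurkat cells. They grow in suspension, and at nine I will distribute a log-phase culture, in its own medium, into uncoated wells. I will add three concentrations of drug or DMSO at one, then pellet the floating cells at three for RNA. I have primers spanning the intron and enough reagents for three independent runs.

Your same-day schedule is reasonable. The time to worry about a harvest six hours after plating is when adherent cells have been lifted and are spreading again. In MC3T3-E1 cells, that alone causes substantial splicing, even without trypsin, and calls for a day of recovery. Your Jurkat cells stay in suspension throughout, so they undergo no reattachment or spreading, and you need no extra day on that account.

Dispense the same number of cells into each well and keep the final DMSO concentration equal across conditions. Add a positive control, such as 2 mM DTT for six hours, which you can start at nine. Dose the other wells at one, pellet everything together at three and lyse promptly.

Run the RT-PCR across the 26-nucleotide intron and resolve the two products. For each lane, calculate S/(S + U), where S is the spliced intensity and U is the unspliced intensity. Compare each concentration with the DMSO wells from the same run, and report the fractions and fold changes across your three runs.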